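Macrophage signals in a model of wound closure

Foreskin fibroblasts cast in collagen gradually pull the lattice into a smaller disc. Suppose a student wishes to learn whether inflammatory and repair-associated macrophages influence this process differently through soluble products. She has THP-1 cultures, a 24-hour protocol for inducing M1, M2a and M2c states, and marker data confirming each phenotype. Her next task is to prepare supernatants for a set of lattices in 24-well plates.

Much of what distinguishes M1 secretion is released while polarisation is still under way. Changing the medium at 24 hours discards most TNF-α, IL-1β and IL-18, whereas IL-8, MCP-1 and TGF-β continue to appear. Later supernatants may therefore conceal subset differences. Earlier ones contain the inducing agents, which can themselves change compaction.

The solution is reconstruction. Quantify these six proteins, IL-12 and the inducing cytokines in 0–24 and 24–48 hour supernatants from at least three batches. Where the distinguishing proteins decline, reproduce each mean early profile with recombinant factors in inducer-free medium.

Next, validate the reconstruction by restoring the inducers, previously incubated for a day without cells. This combination should compact lattices about as much as the original early supernatant. Include plain medium and inducers alone, keep serum low and uniform, and record areas daily for three days. Only after agreement should the inducer-free reconstructions be compared.

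The findings apply to the proteins supplied. Because secretion timing has limited supporting evidence, the paired measurements should be repeated in each new culture system.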